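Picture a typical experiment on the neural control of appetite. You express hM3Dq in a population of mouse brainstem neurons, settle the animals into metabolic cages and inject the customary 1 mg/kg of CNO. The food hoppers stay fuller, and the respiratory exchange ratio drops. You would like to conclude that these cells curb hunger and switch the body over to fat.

But a mouse sliding towards torpor gives you the same two readings, and strong neuronal activation can send it there. Dose can change the very nature of the response.

So work downwards through 0.3 and 0.1 to about 0.03 mg/kg, alongside vehicle. Take body temperature beforehand and at 2 and 24 hours. Read energy expenditure hour by hour, since daily means bury brief dips. Then rest your conclusions on the smallest dose that changes feeding while sparing temperature and expenditure. That threshold probably differs between circuits, so find it in yours.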